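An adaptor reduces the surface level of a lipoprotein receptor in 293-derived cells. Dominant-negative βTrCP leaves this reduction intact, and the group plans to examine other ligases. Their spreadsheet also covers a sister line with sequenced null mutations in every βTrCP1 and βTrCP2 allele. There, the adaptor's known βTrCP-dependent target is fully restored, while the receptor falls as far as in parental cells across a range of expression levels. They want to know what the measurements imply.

Let B be the background-subtracted receptor signal without adaptor in a given line, and let f be the fraction remaining when the adaptor acts. The two measurements are then B and Bf. Their ratio is R = B/(Bf) = 1/f, which cancels baseline differences between lines.

If removal requires βTrCP, eliminating that activity drives f, and therefore R, toward one. An unchanged R thus argues against a requirement only if the activity was really eliminated.

A dominant negative cannot guarantee this premise, because it may spare one dependent process at every tested dose while blocking another. With that evidence alone, the group would need to delete both paralogs, restore them individually, and compare the adaptor with its ligase-binding mutant, allowing for other disrupted interactions.

Here the sister line already satisfies the premise. Every allele of both genes is null, and recovery of the known target confirms the functional loss. Since the receptor's R remains at its parental value, the ordinary reading holds. βTrCP is not required for this downregulation in these cells, and the group should proceed to other ligases.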